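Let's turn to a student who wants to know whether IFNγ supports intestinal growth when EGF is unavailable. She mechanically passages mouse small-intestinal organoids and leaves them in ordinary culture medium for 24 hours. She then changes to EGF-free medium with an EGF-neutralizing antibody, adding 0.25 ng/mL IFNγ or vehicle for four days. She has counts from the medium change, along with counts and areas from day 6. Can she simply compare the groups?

An organoid count reflects how many fragments survived passaging as well as what happened afterward. If IFNγ arrives minutes after the tissue is torn, fewer establish, and a benefit can be hidden. Now look at her schedule. Her fragments spent a full day without it, well beyond the 90 minutes that suffices. She also stopped before the five-day exposure that can cost stem cells.

So yes, she compares them directly. She divides treated by vehicle values for number and for area, and ratios reproducibly above one indicate support without EGF.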